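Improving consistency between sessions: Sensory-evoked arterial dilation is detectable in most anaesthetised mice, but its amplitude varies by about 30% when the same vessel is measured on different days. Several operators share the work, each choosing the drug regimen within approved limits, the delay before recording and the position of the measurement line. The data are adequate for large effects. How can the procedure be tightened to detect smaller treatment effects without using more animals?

Start by giving everyone one drug regimen, since anaesthetic type and depth are probably your largest source of variation. Choose whichever has given the most repeatable clear responses in your records, and fix the dose, route and carrier gas. About 1% isoflurane alone is a reasonable default, since chlorprothixene or isoflurane above about 1.5% can blunt dilation. This varies between preparations, so check whether your weak sessions involved either. Record at a set time, such as 30 minutes after induction, once temperature is 37°C and breathing is within an agreed range.

Next, remove the choice of measurement line. Save a reference image, return to the same depth, and have one blinded script calculate full width at half maximum along 10 to 20 µm of vessel, away from branches. Average 10 to 20 identical trials over a fixed response window, which is less noisy than the peak. Log baseline diameter too, because a predilated vessel gives a smaller percentage response.

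To see where the variation lies before using any animals, have every operator measure the same existing recordings. Disagreement implicates line placement, while the remaining day-to-day scatter mostly reflects acquisition and physiology.

Finally, make each mouse its own control, ideally with the same operator and time of day, and randomise treatment order where possible. For fast-acting treatments, measure before and after within one session, with a vehicle control for drift. For slow ones, average two sessions at each stage, which cuts day-to-day noise from 30% to about 21% even if nothing else improves.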